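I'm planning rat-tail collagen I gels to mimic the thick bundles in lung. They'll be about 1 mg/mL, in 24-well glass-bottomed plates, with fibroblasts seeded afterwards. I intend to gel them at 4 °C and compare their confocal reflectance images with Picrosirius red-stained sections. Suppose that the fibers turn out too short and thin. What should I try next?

Best answer. You are relying on just one of the conditions that govern assembly. Molecules joining into fibers respond to the room available as well as to temperature, and filling the solution with bystander polymers favors their packing together. A disappointing result from one adjustment therefore doesn't mark the material's limit.

In your case, more rounds in the cold room might persuade you that reconstituted collagen can't reach tissue dimensions, when it can.

Try crowding with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. You might expect extra nuclei and a tighter mesh, but with rat-tail collagen you get longer, thicker bundles than 4 °C provides. The evidence comes from a single laboratory, so keep your imaging check.

Dissolve the PEG at about 400 mg/mL in PBS, and add one volume to one volume of 2.25 mg/mL collagen at pH 7.5. Cast, hold at 37 °C for an hour, and rinse twice with PBS. If you overshoot your lung measurements, move to 35–300 kDa, recalculating the concentration to keep occupancy at 100%. Increasing PEG size shortens and thins the fibers, possibly by raising viscosity, though uncrowded gels remain the finest.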